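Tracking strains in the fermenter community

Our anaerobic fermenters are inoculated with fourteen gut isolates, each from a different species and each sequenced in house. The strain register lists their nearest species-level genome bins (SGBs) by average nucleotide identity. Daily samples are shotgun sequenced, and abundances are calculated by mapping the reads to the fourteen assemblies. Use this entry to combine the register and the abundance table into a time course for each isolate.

1. Confirm the source of the abundances, because it determines how to join. A marker-based profiler such as MetaPhlAn can report an organism under an SGB other than its nearest whole-genome match, and then isolates need checking by profiling simulated reads. Our numbers come from mapping to the isolates' own assemblies. No second classifier assigns labels, so that check is unnecessary.

2. Join the two tables directly on the assembly identifier. Each abundance already belongs to a particular genome, which makes that identifier the natural key.

3. Check that all fourteen isolates appear exactly once per sample. This catches renamed files and duplicated rows before they distort a curve.

4. Carry the SGB along as an annotation, noting the database release. It helps readers recognise the species, but changing it would not alter any abundance. For the same reason, keep an isolate even if it has no close SGB.

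5. Plot abundance against day for each vessel. Read zeros in the usual way, as below detection at that sequencing depth, since every inoculated genome was available for reads to map to.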